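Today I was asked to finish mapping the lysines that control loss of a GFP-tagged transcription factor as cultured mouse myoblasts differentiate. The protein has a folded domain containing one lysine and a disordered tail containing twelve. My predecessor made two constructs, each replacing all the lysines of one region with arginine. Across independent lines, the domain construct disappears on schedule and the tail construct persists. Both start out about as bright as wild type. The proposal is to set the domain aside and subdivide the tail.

Before dropping a region, I should ask whether its negative result could be false. That can happen when a construct carries many substitutions, especially within a fold, and some cancel the stabilization that another would give alone. Here the folded domain has just one lysine. Its construct is already a single mutant, with no companion changes to hide anything. I can read it at face value: that lysine is not required for timely removal. The tail block does stabilize the protein, so subdividing it is the right approach.

I will go ahead as proposed.

1. I will split the twelve tail lysines into three neighboring groups of four, change each group to arginine and verify the constructs by sequencing. Wild type and the full tail mutant will be my controls.
2. I will make several independent lines per construct with the same promoter, and record their brightness before differentiation so that expression differences do not pass for persistence.
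3. I will differentiate them side by side and score the fraction of cells still fluorescent at a matched stage, keeping each line separate. An effect must recur across lines before I believe it.
4. I will break any persistent group into single substitutions, starting with any site known to be ubiquitinated. Then I will compare the best site alone with a construct changing the other eleven. If only the single persists, I have localized the effect.
5. If no group persists, I will combine groups in pairs, because tail lysines may substitute for one another. The answer could well be a set of residues.
6. I will confirm that the final mutant is still nuclear and recovers from photobleaching like wild type, to exclude tighter chromatin binding.

I will describe the result as the lysines needed for degradation, leaving ubiquitin attachment to a biochemical test. The folded domain needs no further constructs, and I can order the three tail variants now.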